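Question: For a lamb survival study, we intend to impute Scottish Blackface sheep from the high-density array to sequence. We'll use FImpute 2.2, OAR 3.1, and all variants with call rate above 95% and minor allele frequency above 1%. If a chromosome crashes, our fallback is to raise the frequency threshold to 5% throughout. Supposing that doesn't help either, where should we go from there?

Best answer: Both attempts apply one rule everywhere, although the difficulty of the task varies from place to place. Uniform thinning leaves the worst spots still the worst, and supplies no new observations where they are lacking.

Here the shortage is of array markers, in stretches that also hold unusually many sequence variants, probably owing to duplication, assembly error or extreme diversity. A single stretch of a few megabases can make FImpute abort its chromosome. Your fallback could leave that obstacle standing while sacrificing uncommon variants throughout the genome, some of which may affect survival.

Go back to 1% and select by position. Ideally before the first run, plot variant and marker counts per megabase against each chromosome's median, and flag windows high in the first and low in the second. On chromosome 10, remove 70–74 Mb, a known obstacle on this assembly, though your panel may behave differently. For a crash elsewhere, remove the most extreme flagged block. Edit reference, targets and map together, renumber the indices, and record the interval as untested. Keep the flags on regions that do run, including 25–28 Mb on chromosome 20, because their genotypes can be poor even when FImpute finishes normally.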